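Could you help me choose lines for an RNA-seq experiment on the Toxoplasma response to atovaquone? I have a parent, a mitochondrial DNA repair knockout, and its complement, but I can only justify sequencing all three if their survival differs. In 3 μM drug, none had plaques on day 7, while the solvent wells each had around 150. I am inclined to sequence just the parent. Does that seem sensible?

Hold the order, because those zeros could conceal the difference you need. A repair mutant may stay alive in atovaquone yet expand too slowly to clear the monolayer within a week.

1. Reinfect with all three lines, allow 4–5 hours for entry, and replace the medium with drug or solvent. Keep the drug on throughout, since a pulse would rank the lines by recovery after washout.
2. Stain separate solvent plates on day 7, as before.
3. Search extra treated plates on days 5 and 7 for groups of intact vacuoles, which signal survivors that need more time.
4. Stain the main treated plates together around day 12. Only one mutant lineage supports that date, so adjust it by watching the extras.
5. Express each line's treated count, small plaques included, as a percentage of its solvent count, and note both staining days.

If the knockout now differs reproducibly from the parent, sequence all three. Keep the complement even if rescue is partial, because earlier mitochondrial DNA damage can persist.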